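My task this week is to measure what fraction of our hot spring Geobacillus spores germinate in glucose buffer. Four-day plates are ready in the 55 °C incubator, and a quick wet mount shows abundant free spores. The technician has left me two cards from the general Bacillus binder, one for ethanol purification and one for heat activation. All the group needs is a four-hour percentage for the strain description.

For this organism I should treat those cards as alternatives. Working through both, ethanol first, would probably leave no more than about one spore in twenty germinating, and I would wrongly describe the strain as unresponsive. Either card alone supplies activation.

I will choose heat, which means washing only with water, holding at 100 °C for 30 minutes and cooling on ice before adding glucose. Few strains have been checked, so I will run small untreated, ethanol-only and ethanol-then-heat aliquots alongside to see whether ours follows the pattern.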